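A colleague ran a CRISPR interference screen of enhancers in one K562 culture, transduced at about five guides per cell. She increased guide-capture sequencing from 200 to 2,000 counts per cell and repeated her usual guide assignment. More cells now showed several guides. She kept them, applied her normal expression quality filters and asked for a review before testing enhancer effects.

Her approach is appropriate. Extra positives after deeper sequencing are a concern in sample hashing, where each cell should carry one tag and HTODemux or GMM-Demux may wrongly discard it for showing a second. Here, cells received about five guides by design, and nothing treats a second guide as a doublet. Additional reads can reveal guides that were previously missed, so comparing the multi-guide fraction with the chip's doublet rate would be meaningless. She should retain these cells and test each enhancer as planned, comparing cells with and without its guides.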